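Read hastily, spots of α-synuclein in sphingolipid-depleted yeast suggest specific aggregation, since soluble GFP stays diffuse. Give GFP a membrane anchor, however, and it also collects in spots, for the cells handle membrane-targeted proteins badly as a class. Unless a control occupies the same site, the consequences of occupancy pass for specific behaviour.

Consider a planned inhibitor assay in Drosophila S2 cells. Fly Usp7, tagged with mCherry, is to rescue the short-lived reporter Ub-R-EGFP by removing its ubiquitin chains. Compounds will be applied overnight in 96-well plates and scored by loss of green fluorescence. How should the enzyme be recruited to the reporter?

Here the occupied site is the reporter, and an inert occupant might alter its fate. In human 293T cells, dead USP7 held by the high-affinity nanobody vhhGFP4 gives nearly full rescue, exceeding nanobody alone, possibly by obstruction. Potent inhibitors therefore appear inactive. The same should be suspected in S2 cells.

A dead fusion, like anchored GFP, would expose the problem, but could not give the assay back its range. Prepare both ordinary vhhGFP4 and the weaker R35Q variant, each with active enzyme, dead enzyme and none, and compare EGFP at matched mCherry. R35Q should leave the active fusion bright and the dead one dim. If the dead fusion stays bright, try E103Q instead. Adopt the tether with the clearest separation and a strong active signal.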